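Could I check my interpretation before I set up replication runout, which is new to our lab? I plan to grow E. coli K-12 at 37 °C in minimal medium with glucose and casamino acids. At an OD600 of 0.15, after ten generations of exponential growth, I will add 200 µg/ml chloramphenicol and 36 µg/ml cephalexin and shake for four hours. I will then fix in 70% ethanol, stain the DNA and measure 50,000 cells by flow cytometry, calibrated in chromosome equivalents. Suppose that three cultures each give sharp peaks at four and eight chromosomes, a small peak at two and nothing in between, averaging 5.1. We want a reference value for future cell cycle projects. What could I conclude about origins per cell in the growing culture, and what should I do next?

We can equate final chromosomes with starting origins if existing forks finish, initiation stops promptly and cells stop dividing.

Sharp peaks with nothing between them argue against stalled forks, and the absence of threes, fives and sixes indicates synchronous initiation. Ten exponential generations and low density make unbalanced growth unlikely.

Prompt arrest is harder to establish. Chloramphenicol blocks protein synthesis, so cells that already have enough initiator might still fire, whereas rifampicin also blocks the transcription that assists initiation. Results differ between labs on whether this raises chloramphenicol counts. If all four origins fired after drug addition, we would get a perfectly sharp eight. Conversely, cells already constricting might divide despite cephalexin, turning an eight into two fours. Three cultures would reproduce either bias.

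Could a short delay matter? Assuming a 35-minute doubling time, five extra minutes of initiation would inflate the mean by 2^(5/35), or about 1.10, making the true value 5.1/1.10, or about 4.6. A one-minute delay gives 2^(1/35), only 1.02. Since we don't know the delay, we can't tell whether the error is negligible, and a reference value would carry it into every later project.

So we can conclude that initiation is synchronous and that most cells probably carry four or eight origins, with 5.1 as a provisional mean under this protocol. I am confident of the pattern, but less sure of the proportions.

Before adopting the number, we should split each of three fresh cultures between chloramphenicol and rifampicin at about 300 µg/ml, keeping cephalexin in both. We should also count cells at drug addition and after runout to detect escaped division. I expect the same main peaks, possibly with fewer eights in rifampicin. If the means agree and counts hold steady, we can adopt the value. If rifampicin gives a lower mean with equally clean peaks and steady counts, we should use that one.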